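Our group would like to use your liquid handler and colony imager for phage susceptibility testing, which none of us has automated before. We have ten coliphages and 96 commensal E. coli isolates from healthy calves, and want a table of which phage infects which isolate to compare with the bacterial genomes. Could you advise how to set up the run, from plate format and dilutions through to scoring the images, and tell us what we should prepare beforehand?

I would spot phage dilutions onto one lawn per isolate, since individual plaques confirm infection, while clearing alone leaves it unresolved.

1. Beforehand, prepare filtered lysates at about 10^9 PFU/mL, their propagation hosts, purified isolates from the stocks you sequenced, and a plate map with IDs matching the genomes.
2. Pour about 100 rectangular single-well LB plates per replicate on a level bench, using a fixed volume so that tip height stays consistent.
3. Fill a 96-well source plate with one phage per column and eight tenfold steps from neat downwards, leaving two columns for buffer.
4. Overlay each plate with 200 µL of culture in 6 to 8 mL of 0.5 percent agar containing 5 mM each of calcium and magnesium. Dry for 20 minutes.
5. Dispense 2 µL spots just above the surface, let them absorb, and incubate at 37 °C. Include the propagation hosts in every batch.
6. Image at about 6 and 18 hours with fixed lighting. Score each pair as plaques, clearing only (including opaque zones) or nothing, checking automated calls by eye, and calculate efficiency of plating against the propagation host where plaques are countable.
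7. Test "clearing only" pairs in broth, since some may replicate without plaquing. Infect growing cultures at 0.1 phage per cell, with phage-only and isolate-only controls, and titre cell-free samples on the propagation host at 0 and 24 hours. Score reproducible rises beyond titration error as infection, marked "broth only".

Pilot eight isolates first to tune dispensing, then run batches of 24, repeating from independent cultures. Retest doubtful plaques on full plates, and keep any remaining "clearing only" pairs separate in the genome comparison.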